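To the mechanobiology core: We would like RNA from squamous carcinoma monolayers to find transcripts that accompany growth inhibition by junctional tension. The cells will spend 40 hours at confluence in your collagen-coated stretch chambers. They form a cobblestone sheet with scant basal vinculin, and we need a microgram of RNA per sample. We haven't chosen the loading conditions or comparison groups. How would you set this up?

You want the signature of one force sensor from a device that engages several. Signals converging on the same genes get blended, and those of opposite sign can erase each other before you ever sequence them.

Our chambers strain matrix contacts too, and scant basal vinculin doesn't stop them activating focal adhesion kinase (FAK). Its growth signal can probably neutralise the junctional one. A simple stretched-versus-static list might thus omit the very cell-cycle genes you want, while crediting matrix-driven genes to junctions. Not every lab sees this masking, so we should establish it in your cells first.

We suggest making the comparison with FAK inhibited on both sides. Give static and stretched chambers PF-573228, initially 10 µM, two hours ahead and throughout eight hours of 20% stretch. In a trial with vehicle pairs alongside, check that stretch raises basal phospho-FAK, that the drug prevents this, and that stretch lowers EdU labelling once the drug is present. If so, collect RNA from static and stretched pairs with control or α-catenin knockdown, all under inhibitor. Your candidates will be the stretch responses that the α-catenin knockdown removes.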